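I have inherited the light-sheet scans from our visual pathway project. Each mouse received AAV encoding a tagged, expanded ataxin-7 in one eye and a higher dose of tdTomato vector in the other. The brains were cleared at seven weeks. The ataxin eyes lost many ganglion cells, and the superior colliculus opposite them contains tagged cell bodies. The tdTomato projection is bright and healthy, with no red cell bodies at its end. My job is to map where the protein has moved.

Having the control in the same animal is appealing, but only one projection is dying. Particles carried down those axons could escape from disintegrating terminals and transduce collicular neurons. My whole map might show cells making their own ataxin-7. The healthy eye cannot tip the balance toward protein transfer, however much vector it received, because tdTomato might also appear downstream if its axons died.

What I need most is a set of eyes given tdTomato vector and the damaging ataxin dose together. I will match capsid, promoter, interval and total particles to the reporter-only eyes, and include a lower ataxin dose that spares the terminals. These new mice need an uninjected eye, so I can calculate survival as 100 times injected-eye ganglion cells divided by uninjected-eye ganglion cells.

Red collicular cell bodies seen only with degeneration would mean nonspecific spread. That would implicate vector only indirectly, so I will reserve uncleared brains for transgene RNA hybridization. Meanwhile, my legend will say that these neurons contained ataxin-7 after degeneration, through either protein or vector transfer.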